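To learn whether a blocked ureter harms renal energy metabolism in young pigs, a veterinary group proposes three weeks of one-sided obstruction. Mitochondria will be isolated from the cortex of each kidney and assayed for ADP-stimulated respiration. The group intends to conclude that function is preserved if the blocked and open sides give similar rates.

**1. Would similar rates support that conclusion?**

They would not. Blocked − open = (blocked − sham) − (open − sham), so a result near zero fits both an absence of harm and equal harm to the two kidneys.

**2. Is there a concrete reason to think the open side could change?**

Yes. After 14 days of obstruction in male BALB/c mice, cortical mitochondria isolated from that side show roughly half the sham rate of ADP-stimulated respiration on succinate, although they look normal on pyruvate plus malate. This is not established for pigs or for three weeks, so the group must check its own animals.

**3. What design would answer the question?**

The group needs sham-operated pigs sampled at three weeks, preferably on matching sides. It should assay all three kinds of kidney on both pyruvate plus malate and succinate plus rotenone, comparing each side with sham for every readout. It should call function preserved only where the confidence interval for the difference from sham excludes a meaningful loss.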